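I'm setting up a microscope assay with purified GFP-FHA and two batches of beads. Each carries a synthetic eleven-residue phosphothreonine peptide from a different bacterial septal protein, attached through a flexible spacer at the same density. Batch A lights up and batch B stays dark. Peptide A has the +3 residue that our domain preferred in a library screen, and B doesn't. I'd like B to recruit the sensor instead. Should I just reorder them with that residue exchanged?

Yes, order both peptides with their +3 residues exchanged, keeping the length, spacer, and phosphothreonine position as they are.

Such swaps become unreliable when the targets are whole proteins in cells. There, a surface beyond the motif may help hold the domain, or one substrate may provide most of the reachable phosphosites. Your beads display only short synthetic peptides at matched density, so neither applies, and your library preference is the right guide.

Couple the new peptides at the same density as before, and run them beside both originals. Include unphosphorylated versions and spacer-only beads. Image everything with identical settings across a series of sensor concentrations, staying below detector saturation. For each batch, subtract the mean rim intensity of the spacer-only beads from its own mean rim intensity.

You should expect edited A to dim and edited B to brighten in a phosphate-dependent way. If the reversal is partial, neighboring residues probably contribute, so exchange the full stretch from −2 to +3 next.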